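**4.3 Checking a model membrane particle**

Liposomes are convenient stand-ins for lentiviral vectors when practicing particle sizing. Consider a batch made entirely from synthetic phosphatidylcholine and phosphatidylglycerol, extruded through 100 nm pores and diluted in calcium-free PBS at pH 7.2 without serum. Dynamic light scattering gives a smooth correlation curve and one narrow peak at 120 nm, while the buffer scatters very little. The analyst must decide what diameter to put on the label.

The usual approach reads the main peak as single particles, and its flaw is that clusters also produce peaks. VSV-G lentiviral vectors in this same buffer can self-aggregate to 400-500 nm when serum per virion is scarce, and they disperse when that ratio is raised. Their sticking appears to involve envelope glycans.

These liposomes, however, contain only synthetic lipids and have no viral glycoprotein, so that cause is absent. A serum titration is unnecessary. Confirm that repeat readings agree, and label the batch with a hydrodynamic diameter of about 120 nm.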